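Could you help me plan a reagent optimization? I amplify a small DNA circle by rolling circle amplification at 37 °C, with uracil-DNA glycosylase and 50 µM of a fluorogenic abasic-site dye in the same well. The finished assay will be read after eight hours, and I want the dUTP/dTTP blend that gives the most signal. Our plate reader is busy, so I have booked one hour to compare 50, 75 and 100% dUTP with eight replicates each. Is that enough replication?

Change the booking to eight hours and include much less dUTP. The ranking in this reaction can reverse: expect high fractions to be ahead for around 100 minutes, and fractions under about 2% to be brighter after long incubation. Your design stops before the likely crossing and omits the likely winner. More replicates would fix neither problem.

1. Make fluorescence at eight hours your selection criterion, with 1% dUTP as the provisional choice.

2. Define f = dUTP/(dUTP + dTTP) and set up f = 0, 0.5, 1, 2, 10 and 100%. Keep the pair at 1 mM in total, so the 1% well contains 10 µM dUTP and 990 µM dTTP. Use 1 mM of each other nucleotide, 20 U/mL glycosylase and your 50 µM dye at 37 °C.

3. Compare possible sites with available dye. Sites are approximately f times the dUTP plus dTTP consumed. If the whole 1 mM is used, they exceed your dye above f = 5%, and further uracil cannot add labels. This is only bookkeeping and does not locate the optimum.

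4. Read the plate throughout the eight hours, subtract the 0% well at each time, and rank the final values.

5. Inspect the curves for high fractions flattening while low ones continue upward. Should 0.5% come first, add lower points such as 0.1 and 0.25%.

6. Now spend your replicates on the best fraction and those on either side of it.

The suspected cause is spacing. Abundant uracil creates sites quickly, but neighboring dyes quench one another and weaken the duplex that makes them bright. Dye depletion or poorer synthesis may also matter. Neither the mechanism nor its generality is established, so treat 1% and 100 minutes as first guesses, measure your own advantage, and repeat the series whenever the template, enzyme, dye or nucleotide concentration changes.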